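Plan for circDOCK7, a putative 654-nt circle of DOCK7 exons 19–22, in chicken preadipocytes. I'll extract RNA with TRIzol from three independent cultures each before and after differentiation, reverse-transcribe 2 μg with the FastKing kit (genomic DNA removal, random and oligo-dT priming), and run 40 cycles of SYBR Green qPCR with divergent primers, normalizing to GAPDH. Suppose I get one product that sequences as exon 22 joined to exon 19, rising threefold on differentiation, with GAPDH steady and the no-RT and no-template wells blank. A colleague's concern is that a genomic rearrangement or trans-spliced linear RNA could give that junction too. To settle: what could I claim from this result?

Divergent-primer PCR was worked out largely on mammalian RNA, and it relies on the exons occurring once, in the usual order, so that a reversed junction implies back-splicing. Chicken has a compact genome and conventional splicing, without the routine trans-splicing of nematodes or trypanosomes, so that assumption should carry over. Your random primers also cover the circle's lack of a poly(A) tail.

Your colleague's alternatives are possible, though. The blank no-RT wells exclude amplification of DNA, but not RNA transcribed from a tandem duplication, and a 654-nt repeat would stay in frame and could escape decay. However, that requires your birds to carry a duplication of just these exons, which is much less likely than ordinary back-splicing. Trans-splicing would have to supply much of the signal to change your reading, and it is generally rare in vertebrates.

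Reverse transcriptase can also switch templates or copy around a circle repeatedly. Switching is unlikely to give one clean join exactly at annotated splice sites, and repeated copying should affect both conditions similarly, leaving the ratio largely intact.

You could claim that RNA carrying the exon 22–19 junction rises threefold relative to GAPDH on differentiation, and that it is very probably circDOCK7. To call circularity demonstrated, show that it resists RNase R while linear DOCK7 is depleted. Sequencing around the whole circle would confirm the 654-nt structure, and measuring linear DOCK7 would tell you whether the rise is specific to the circle or follows its host gene.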